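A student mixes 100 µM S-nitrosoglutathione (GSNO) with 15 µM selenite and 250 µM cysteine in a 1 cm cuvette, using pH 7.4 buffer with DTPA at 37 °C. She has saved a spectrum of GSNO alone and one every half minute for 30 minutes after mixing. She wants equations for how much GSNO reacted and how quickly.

Two processes generate these data. GSNO decay removes absorbance at 334 nm within minutes, while secondary products add broad absorbance somewhat later. Their spectrum is not flat, so taking A = A334 − A500 leaves a positive residue, S(t).

If f(t) is the fraction decomposed, then

A(t) = A_start[1 − f(t)] + S(t),

which rearranges to

f(t) = [A_start − A(t)]/A_start + S(t)/A_start.

Comparing the first and last scans silently discards the second term. Yet A_start is only about 0.09. If S settled at 0.04, complete reaction would be reported as about 55%, with a convincingly level trace.

Since S is nonnegative, every scan gives a lower bound on f, and the smallest A gives the tightest. She should therefore report

f ≥ (A_start − A_min)/A_start,

together with the time of that minimum. Loss of the 334 nm band supports completion, while rising uncorrected A480 shows S emerging.

Before the minimum, S is comparatively small, so approximately exponential decay gives A(t) = c + a·exp(−bt). She should fit that descent alone and calculate the half-time as ln(2)/b.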